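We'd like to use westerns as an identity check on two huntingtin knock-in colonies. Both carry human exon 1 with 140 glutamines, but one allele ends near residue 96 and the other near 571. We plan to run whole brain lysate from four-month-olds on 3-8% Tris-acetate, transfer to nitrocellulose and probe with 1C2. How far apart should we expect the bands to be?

You're predicting what a detector will show from what a gene encodes. Between the two lie RNA processing, protein cleavage and recognition by the probe, so different genes can yield the same visible product, or none.

Your two alleles give the same exon 1-sized band, and the longer predicted protein may never appear. Proteolysis or incomplete splicing could account for that. Moreover, 1C2 can overlook this species at endogenous levels, even with 140 glutamines to bind. Expect matching bands or blank lanes, either of which could make you suspect a breeding error that never occurred.

Tell the colonies apart by sequencing. To confirm expression, use mEM48 from a starting dilution of 1:50, as it reveals the soluble fragment along with aggregates. Keep your nitrocellulose, since PVDF can lose the fragment. Look near 100 kDa on your gel, or near 50 kDa on a Tris-glycine gradient. Neither the sizes nor the antibody results are uniform between laboratories, so verify yours with wild type and an exon 1 transgenic lysate of similar repeat length on the same gel.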